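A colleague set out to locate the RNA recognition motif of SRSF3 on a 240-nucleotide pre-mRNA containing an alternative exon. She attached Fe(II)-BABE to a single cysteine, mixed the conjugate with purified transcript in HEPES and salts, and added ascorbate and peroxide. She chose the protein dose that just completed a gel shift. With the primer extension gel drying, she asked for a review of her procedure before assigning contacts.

SRSF3 recognizes short, degenerate C-rich motifs, and here it had a whole uncoated pre-mRNA to itself. Cuts from incidental binding may therefore obscure those from the regulatory site. Keeping the mixture pure avoided radical scavengers, but also excluded the proteins that probably mask such incidental sites.

She should repeat the experiment with and without 9% (v/v) splicing-competent nuclear extract, supplemented with 1 mM ATP and 20 mM creatine phosphate. Her gel shift is no guarantee of occupancy under competition, so she should start at 0.9 and 1.2 µM conjugate for 0.1 µM transcript. Complexes should form for 30–45 minutes at 30°C before chilling and cleavage on ice.

Each condition needs its own mock-conjugated cysteine-free lane. After normalizing to unchanging bands, she should divide by that lane, treating ratios of at least 2 as strong and those of 1.2–2 as weak cuts needing replication.

Extract can sharpen the pattern without altering it, but the evidence is narrow and the gain unquantified. Her own reproducible ratios should decide which condition she keeps.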